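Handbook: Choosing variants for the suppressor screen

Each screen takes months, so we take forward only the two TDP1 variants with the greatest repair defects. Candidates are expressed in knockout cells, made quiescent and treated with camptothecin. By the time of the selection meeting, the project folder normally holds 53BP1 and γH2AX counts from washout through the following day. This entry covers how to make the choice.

1. Keep every candidate on the list for now. Both markers can fade in one variant whose breaks persist, yet stay bright in another. They share a signaling pathway, so a shortlist based on their agreement can discard the very variant you want.

2. Book neutral comets for the whole panel, with wild type and empty vector. This step matters most. Testing only the variants with lingering foci would leave the hidden defects undiscovered.

3. Pilot the exposure, beginning at 25 µM camptothecin for one hour. Tails should be clear but unsaturated, or differences will be compressed.

4. Harvest untreated cells, cells at washout and cells after 24 hours without serum. Include matched vehicle controls to establish background, and stain for foci at identical doses and times so that the assays are comparable.

5. Embed, lyse and run at 0.5 V/cm for one hour in cold 300 mM sodium acetate, 100 mM Tris, pH 8.3. Record apoptotic-looking comets separately, because death also fragments DNA.

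6. In each of three or more independent experiments, subtract the control mean tail moment from the treated mean to obtain E(t). E(24) measures residual damage, and E(24)/E(0) gives the fraction left.

7. Check disputed candidates by premature chromosome condensation, which needs no division. Fuse recovered and mitotic cells at about five to one in 50% polyethylene glycol, incubate with demecolcine for one hour at 37 °C, spread and stain with Giemsa. Count fragments above untreated levels.

8. Select the two variants with the highest E(24), treating indistinguishable ones as tied. Compare each with empty vector, since an inactive enzyme may obstruct backup repair, which would change what a suppressor means.

9. Check protein levels before committing. Evidence for misordering comes from one cell background, with uneven expression and different doses between assays, so let your own matched measurements decide.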